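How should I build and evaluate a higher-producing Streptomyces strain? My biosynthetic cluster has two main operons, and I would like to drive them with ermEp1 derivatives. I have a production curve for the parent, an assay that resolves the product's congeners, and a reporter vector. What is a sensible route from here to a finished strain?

Most people would install the two strongest promoters and harvest when the parent peaks. That can hide a good strain, because nominally constitutive promoters may move onset from around 12 h to around 24 h and extend production by days. Timing, strength and operon balance each need their own measurement.

1. Randomize both promoters together, keeping the −10 and −35 boxes intact. Use a host that tolerates the product.

2. Screen about a hundred clones for product at roughly 90 h. Be prepared for many nonproducers and only a few improvements.

3. Follow the best clones and the parent in triplicate. This step matters most. Measure dry biomass and every congener at 12 h intervals for at least 96 h, with extra samples between 12 and 30 h. Extend the run if titers are still rising.

4. Give onset as the interval from the last negative sample to the first positive one. Assign each strain its own harvest time, watching for a late decline, and compare titers at those times.

5. Fuse each native and synthetic promoter to your reporter, using the production host, medium and sampling schedule. Calculate specific activity as (sample activity − promoterless activity) / dry biomass. Check RNA to confirm that expression in the cluster agrees.

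6. Make the final choice on product. Two strong promoters can favor a rare congener while reducing the total, and one strong promoter with a partner near native strength may give more overall. Include each single replacement as a control for the paired effect.

A late start is no reason to reject a clone, as it may allow more growth before an inhibitory product builds up. However, the evidence for the delay comes from a few selected clones in one system. Screening may itself favor late promoters, and late transcription is a likely but unproven cause. Your early product and RNA samples will show what applies to your cluster.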